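How much of a "neuronal" stain belongs to neurons? In pieces of retina cultured after losing their blood supply, less than you might hope. Supporting glial cells migrate out, some make the same βIII-tubulin used to detect nerve fibers, and the stained area can exaggerate regrowth.

Fly researchers meet this when they sort embryonic cells using the breathless reporter. It is an excellent guide to airways under a microscope, but it glows in the midline and elsewhere too, so the tube receives a mixture. In each case, other cells answer to the target's name. I mention them because of the question in your draft.

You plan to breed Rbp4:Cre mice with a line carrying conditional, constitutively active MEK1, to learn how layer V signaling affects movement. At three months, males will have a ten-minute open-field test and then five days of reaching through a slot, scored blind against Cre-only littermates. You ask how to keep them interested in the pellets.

You too are letting one marker draw the boundary, and Cre will act wherever it is made. Layer V is your nerve fiber or airway. Your glia, as it happens, are liver cells, whose proliferation and survival depend on the pathway you are activating. A stain merely misreports its extra cells, but your cross changes them. You could therefore lose animals, or blame cortex for poor health, and Cre-only controls would prevent neither.

Rbp4:Cre recombines in liver, so expect that organ to be enlarged, and compare liver-to-body weight ratios in a few mice beforehand. Please don't ration them. Even mild restriction can kill these mutants, although we don't know precisely why. Let them sample sucrose pellets for a week, and allow two days each for habituation and shaping. Then fast both groups for 2-4 hours before one 5-minute session a day, checking their condition daily.

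If they walk less in the open field, name liver disease as a possible, untested cause. Save any claim about layer V until you have activated MEK1 in the brain alone.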